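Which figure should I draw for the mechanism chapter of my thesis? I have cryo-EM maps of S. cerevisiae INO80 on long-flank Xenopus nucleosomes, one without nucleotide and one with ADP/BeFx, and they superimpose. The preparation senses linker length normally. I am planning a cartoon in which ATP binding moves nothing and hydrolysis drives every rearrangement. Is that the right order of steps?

That cartoon would erase a step that your substrate probably hides. On yeast nucleosomes, ADP/BeFx closes INO80's ATPase lobes and unwraps more DNA. Frog histones mask this response and slow sliding by tens of fold, yet preserve linker sensing.

Reconstitute on the same DNA using yeast H3, H2A and H2B, retaining frog H4 if convenient. Collect both conditions again, classify the pooled particles, and trace each class back to its condition before ordering the steps. Until then, write only that you detected no change on Xenopus nucleosomes.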